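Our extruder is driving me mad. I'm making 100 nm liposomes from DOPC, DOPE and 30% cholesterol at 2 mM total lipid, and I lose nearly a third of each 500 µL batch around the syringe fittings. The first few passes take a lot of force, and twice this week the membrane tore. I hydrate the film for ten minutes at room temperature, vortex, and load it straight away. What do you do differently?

I'd hydrate for longer, freeze-thaw, and go through a larger pore first. Most likely you're forcing large multilamellar clumps against the 100 nm membrane, and the back pressure causes both the leaks and the tears. At 2 mM, concentration isn't the problem.

First, assemble the extruder with a fresh membrane and pass buffer alone. If that leaks, look for loose needle fittings, worn O-rings or plunger tips, scratched Teflon or a cracked barrel. If it is stiff, check for a blocked needle or a paper spacer loaded with the membrane. If it runs easily and stays dry, change the preparation:

- Dry a thin film under vacuum for at least an hour, then hydrate for 30 to 60 minutes at room temperature with occasional vortexing. These lipids are already fluid, so they need little or no heating.

- Do five freeze-thaw cycles between liquid nitrogen and lukewarm water to break up the multilayers.

- Make 5 to 11 passes through 400 nm, then 21 through 100 nm. The odd number leaves the product in the clean syringe.

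- Wet the membrane and fresh filter supports, and flush with buffer before loading. This fills the dead space, which otherwise takes a noticeable share of 500 µL.

- Push slowly, taking 15 to 30 seconds for the early passes. Replace the membrane if resistance climbs or suddenly disappears.

If it still fights you, look at your DOPE fraction. DOPE and cholesterol together favour non-bilayer phases, especially when warm, giving sticky clumps that won't disperse. Try a batch of 70:30 DOPC and cholesterol. If that passes easily, bring DOPE down to about 20 mol%, or include 5 to 10% DOPS or DOPG if your experiment tolerates the charge.

The finished suspension should be translucent, and typically measures around 110 to 140 nm by DLS. Re-extrude anything you kept from the runs with torn membranes, since it probably still contains large vesicles.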